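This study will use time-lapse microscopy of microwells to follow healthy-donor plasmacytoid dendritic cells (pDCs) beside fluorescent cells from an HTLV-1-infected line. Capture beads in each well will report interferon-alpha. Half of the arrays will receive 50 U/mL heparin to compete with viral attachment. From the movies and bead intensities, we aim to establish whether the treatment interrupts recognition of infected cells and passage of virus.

Sensing and transmission will be separate endpoints, and heparin arrays will not be coded as "blocked". In bulk co-culture, this dose increases conjugates and interferon without detectably altering transmission to reporter T cells. Neither movies nor beads can therefore stand in for an infection assay. The increase apparently rests on a single infected line, so we will check it with our line and in microwells.

Before adopting any earlier inhibition result, we will record the form of virus used and when the reagent was added. We will then make four comparisons.

1. Interferon will be compared within each donor, without heparin and over a dose series. Bulk wells containing 20,000 cells of each type, sampled at 20–24 hours, will accompany the arrays.
2. Transmission will be measured in parallel with reporter T cells at the same doses. This is the most important addition to the design. The envelope's receptor-binding domain (RBD) will serve as the known inhibitor for both endpoints.
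3. pDCs will receive a TLR7 agonist in the presence and absence of heparin. A difference will raise suspicion of a direct effect on pDCs.
4. Contacts will be scored on their own. As a reference for the movies, 100,000 fluorescent infected cells and 40,000 pDCs will spend 4–5 hours in low-adherence plates before fixation, CD123 staining and imaging flow cytometry. We will calculate conjugates / (conjugates + single cells) and compare within a line, because lines that pair more readily need not induce more interferon.

A joint rise in contacts and interferon will not be presented as proof of bridging. Heparin might link the viral surface matrix to pDCs, but it might instead increase their responsiveness or uptake while separately clumping cells.

We will declare sensing blocked only when interferon drops with the agonist response preserved, and transmission blocked only when reporter infection drops. An endpoint that RBD lowers but heparin leaves unchanged or higher will be reported as not blocked at that dose.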